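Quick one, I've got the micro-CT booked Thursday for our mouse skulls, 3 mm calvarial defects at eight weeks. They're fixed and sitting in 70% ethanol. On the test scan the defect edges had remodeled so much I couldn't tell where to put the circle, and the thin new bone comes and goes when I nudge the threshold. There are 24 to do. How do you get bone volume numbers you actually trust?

Use one fixed region and one calibrated threshold for all 24, analyzed blind.

1. Scan identically, at around 10 µm and 55 to 70 kVp, with a hydroxyapatite phantom. Keep skulls wet and immobilized.
2. Reorient each skull flat. Center a 3 mm cylinder of fixed height using coronal and sagittal slices, where old bone is thicker and layered. If margins remain unclear, use your surgical position relative to the sutures.
3. Choose the threshold against grayscale images from several skulls across groups, starting near 300 to 400 mg HA/cm³, with identical light smoothing.
4. Rerun at 10 to 15% above and below, and with a 2.5 mm cylinder. Trust group differences that survive both.

If the new bone is under three voxels thick on your test scan, scan finer on Thursday.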